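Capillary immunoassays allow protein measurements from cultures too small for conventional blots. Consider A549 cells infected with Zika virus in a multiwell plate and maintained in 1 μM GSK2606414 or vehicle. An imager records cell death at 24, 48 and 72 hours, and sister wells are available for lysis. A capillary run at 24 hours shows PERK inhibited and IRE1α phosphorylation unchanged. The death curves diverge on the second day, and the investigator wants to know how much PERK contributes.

The curves diverge after the only check of selectivity. In this system, GSK2606414 leaves IRE1α phosphorylation intact at 24 hours but partially lowers it at 48 and 72, so validation must cover the whole imaging period.

1. Lyse mock and infected wells, with and without drug, at every imaging time. Include tunicamycin controls with and without drug.

2. Measure PERK, phospho-IRE1α, total IRE1α and a loading control in every sample. This step matters most. Add phosphorylated and total eIF2α, and assess ATF6 cleavage before calling that arm spared.

3. Judge PERK inhibition by loss of its slower-migrating form, using a conventional gel if the capillary cannot resolve it. Phospho-eIF2α may persist, probably through other kinases.

4. Divide phosphorylated by total peak area to obtain R. At each time, percent inhibition is 100 × (1 − R with drug / R with vehicle). Apply a paired test to log ratios from at least three independent experiments. Examine totals too, because loss of IRE1α protein inflates R.

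5. Use ATF4, CHOP and spliced XBP1 only when infected vehicle wells show them. They fade while the sensors remain phosphorylated, so their late absence says nothing about the drug.

6. Where phospho-IRE1α changes, run a dilution series and read both sensors. Expect that the effects may not separate. In that case, report both and test attribution by PERK depletion or an unrelated inhibitor.

7. Interpret each time separately. The case for PERK is strongest where PERK is blocked and IRE1α is unchanged. Overlapping death curves do not exclude a role, since cooperating arms can mask one another.

The late decline is known from limited work in one cell line with one strain, so confirm it in your own cultures. It does not distinguish off-target action from crosstalk or establish reduced IRE1α nuclease activity.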